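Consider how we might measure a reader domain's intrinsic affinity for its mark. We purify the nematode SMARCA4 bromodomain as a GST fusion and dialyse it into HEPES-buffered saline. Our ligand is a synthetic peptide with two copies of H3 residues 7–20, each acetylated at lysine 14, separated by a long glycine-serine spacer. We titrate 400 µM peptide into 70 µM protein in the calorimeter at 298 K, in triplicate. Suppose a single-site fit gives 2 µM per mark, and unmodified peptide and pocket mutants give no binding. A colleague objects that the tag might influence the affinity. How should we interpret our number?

The controls establish that binding requires acetyl-lysine and the pocket, but they cannot show whether each mark binds independently. Direct obstruction or peptide binding by GST is a minor concern, since the bromodomain folds autonomously and the pocket mutants show no binding.

The important property of GST is that it dimerizes. At 70 µM, the fusion presents two bromodomains together, and the peptide carries two marks on a flexible spacer. Once one mark binds, the other is held near the partner domain, at an effective concentration of very roughly 0.1–1 mM. That exceeds typical bromodomain dissociation constants of tens of micromolar, so bridging is likely. It can still give a clean single-site curve with one mark per domain, and both negative controls would remain negative.

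The 2 µM value should therefore be treated as an apparent affinity that includes avidity. The intrinsic affinity is probably weaker, plausibly by around tenfold, and expressing the result per mark does not correct for this. The colleague is right to object. The titration should be repeated with a singly marked H3 7–20 K14ac peptide, preferably using bromodomain freed of GST, at higher concentrations to accommodate weaker binding.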